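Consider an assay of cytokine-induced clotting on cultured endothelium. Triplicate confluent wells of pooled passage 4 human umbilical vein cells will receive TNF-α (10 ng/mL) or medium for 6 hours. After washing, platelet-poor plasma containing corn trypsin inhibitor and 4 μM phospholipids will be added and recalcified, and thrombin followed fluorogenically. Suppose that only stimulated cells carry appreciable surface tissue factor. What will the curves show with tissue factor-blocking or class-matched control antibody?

Six hours of TNF-α falls near the peak of endothelial tissue factor activity. On recalcification, that tissue factor binds plasma factor VIIa and activates factors X and IX, while the added phospholipid supports thrombin generation without platelets.

Contact activation could obscure the difference by triggering every well. However, corn trypsin inhibitor blocks factor XIIa, and any breakthrough should come much later than a tissue factor-driven burst. Endothelial thrombomodulin and tissue factor pathway inhibitor will also restrain the reaction, but they would have to extinguish it to change the outcome. That is unlikely with the small cell surface relative to plasma volume, particularly as TNF-α tends to lower thrombomodulin.

Umbilical vein cells might also respond differently from adult arterial or microvascular endothelium. This could alter the size of the effect and limits extrapolation to vessels in vivo. It does not threaten the comparison here, since all wells share one cell source and tissue factor induction is given.

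Stimulated cells with control antibody should therefore show a short lag, an early peak and substantial thrombin generation, much as they would without antibody. A saturating dose of blocking antibody should markedly lengthen the lag and lower the peak, moving the curve towards that of unstimulated cells. Unstimulated wells should give little or late thrombin with either antibody. Some delayed thrombin may persist after blockade, so lag time and peak height should separate the conditions more clearly than total area. This pattern would show that the cytokine-induced activity depends on tissue factor.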